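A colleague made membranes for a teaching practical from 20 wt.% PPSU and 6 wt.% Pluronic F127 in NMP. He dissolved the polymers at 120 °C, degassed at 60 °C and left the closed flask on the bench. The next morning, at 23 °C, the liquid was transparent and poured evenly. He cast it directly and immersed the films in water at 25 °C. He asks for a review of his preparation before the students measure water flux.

A hasty review would wrongly send him back to chill the dope and recast, merely because it contains PPSU, F127 and NMP. That would cost a day and fix nothing.

Chilling is needed when 20 wt.% PPSU is combined with about 10–15 wt.% F127. Those mixtures are two-phase from 20 °C to the solvent's boiling point, so they are taken to about −16 °C and returned only to room temperature to obtain a temporarily clear liquid.

His recipe contains 6 wt.%, comfortably below the miscibility limit of about 10 wt.% at 25 °C. It is single-phase on the bench, as its transparency and even flow suggest. Refrigeration would just make it gel, at around 5 °C.

His preparation is sound, and the practical can go ahead. He should rinse the sheets thoroughly, keep them wet and inspect them for pinholes. The students can then compact each sample until flow is steady and calculate flux as permeate volume divided by membrane area and collection time, reporting the pressure and temperature alongside it.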